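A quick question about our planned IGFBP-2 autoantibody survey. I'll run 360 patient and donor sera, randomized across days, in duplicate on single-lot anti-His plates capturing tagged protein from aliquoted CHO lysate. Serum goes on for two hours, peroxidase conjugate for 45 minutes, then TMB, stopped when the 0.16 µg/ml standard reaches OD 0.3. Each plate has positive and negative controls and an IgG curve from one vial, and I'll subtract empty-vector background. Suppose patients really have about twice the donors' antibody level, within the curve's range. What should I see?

My colour reports peroxidase bound to any human IgG left in the well. That includes antibodies against CHO proteins, the capture antibody or the blocker, but these also bind in empty-vector wells. With no IGFBP-2 antibodies, I would expect subtraction to leave roughly zero. Circulating IGFBP-2 could compete for antibody, though at a typical hundredfold serum dilution it is roughly 0.1 nM, unlikely to hide much from the captured antigen.

Could day-to-day variation obscure the difference? Stopping at a fixed standard OD and reading against each plate's curve compensates for conjugate activity and colour development. The IgG curve does not track antigen capture, but single-lot plates and aliquoted lysate limit that variation, and my positive control would reveal a bad run. I would roughly expect 10–20% residual variation between plates, far below a twofold effect. Because sera are randomized across days, it adds scatter without favouring either group.

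I should therefore see patients averaging about twice the donors' background-subtracted, curve-derived IgG equivalents, with results comparable across days. Raw ODs need not double, and individual values will probably overlap, but 360 sera split reasonably between groups should show the difference clearly.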